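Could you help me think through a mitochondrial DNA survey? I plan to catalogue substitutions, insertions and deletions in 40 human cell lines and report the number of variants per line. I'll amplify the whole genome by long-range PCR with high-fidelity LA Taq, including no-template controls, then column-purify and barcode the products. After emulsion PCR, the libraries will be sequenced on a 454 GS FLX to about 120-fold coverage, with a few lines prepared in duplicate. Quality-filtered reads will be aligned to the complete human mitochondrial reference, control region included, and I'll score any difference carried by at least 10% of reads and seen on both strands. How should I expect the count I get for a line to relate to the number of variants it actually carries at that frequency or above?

A 454 instrument flows one nucleotide at a time and infers how many bases were added from the brightness of the resulting flash. One base is easily distinguished from two, but six, seven and eight give overlapping signals. Its characteristic error is therefore a false insertion or deletion in a run of identical bases.

Would your filters remove these errors? Human mitochondrial DNA has many such runs, including the control-region C tracts near positions 303–315 and 16184–16193. At long runs, miscounts can exceed 10% of reads and occur on both strands. Because they depend on the sequence, they also recur in duplicates and persist at greater coverage. A high-fidelity polymerase and clean no-template controls cannot correct an error made during detection.

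You should therefore expect your count to exceed the true number, with the excess concentrated in apparent heteroplasmic indels at homopolymers. Substitutions away from these runs should be largely accurate. Sampling will move some variants near 10% across the threshold in either direction, but is unlikely to offset the excess.

Report substitutions and indels separately, and flag calls in or beside runs of roughly five or more bases, especially those shared by most lines. Some C-tract length variation is real, so check those sites with a method that does not use pyrosequencing before including them in the totals.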